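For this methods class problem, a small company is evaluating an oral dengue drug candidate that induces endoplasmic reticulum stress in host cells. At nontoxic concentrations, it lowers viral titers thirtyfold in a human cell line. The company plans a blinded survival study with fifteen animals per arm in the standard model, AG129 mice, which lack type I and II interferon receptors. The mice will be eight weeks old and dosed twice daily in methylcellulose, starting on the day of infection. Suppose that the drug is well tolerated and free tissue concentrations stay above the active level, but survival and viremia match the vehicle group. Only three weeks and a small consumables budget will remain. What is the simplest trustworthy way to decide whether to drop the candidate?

The tempting reading is that the drug fails in vivo and should be dropped. Poor exposure and toxicity are excluded by your premises. Late treatment is unlikely to explain it, since dosing starts on the day of infection, and a small survival benefit missed with fifteen animals per arm would not explain unchanged viremia.

What remains is whether these mice can respond to the drug at all. It acts on the host, and its activity was shown only in a human cell line. Endoplasmic reticulum stress can amplify interferon production, so the thirtyfold effect might require receptors that AG129 mice lack. Alternatively, the compound might miss the mouse version of its target, or work only in that line rather than in the myeloid cells dengue mainly infects. None of these is established, but adequate tissue concentrations exclude none of them.

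Another mouse study would strain your time and budget, and ordinary immunocompetent mice barely support dengue replication. Stress markers in stored tissue could show that the drug engaged its target, but not that this can inhibit virus without interferon. That dependence can be tested directly in the cells where the drug already works.

I would repeat the original titer assay with vehicle and drug, each with and without the JAK inhibitor ruxolitinib, which blocks signaling from both missing receptors. Run three independent experiments, and compare the drug's fold reduction within each background, since blockade alone may raise titers. Take two precautions: confirm that ruxolitinib abolishes protection by added interferon, and measure viability with the combined compounds.

If blockade removes most of the drug's effect, the mouse study was probably incapable of detecting its benefit. Keep the candidate, unproven, for later testing in an interferon-competent system. If the effect survives, the main specific reason to discount the mouse result is gone, and I would drop it, accepting some residual risk of a species difference.

I consider interferon dependence plausible but somewhat less likely than not, so I expect you will end up dropping it. I am fairly confident that this experiment can give a clear answer within three weeks.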